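In mouse embryos, two paternally inherited fluorescent reporters driven by the "constitutive" PGK promoter start out weak: orange mKO2 inserted at Pou5f1 (Oct4) until the 8-cell stage, and green EGFP at Sox2 until the blastocyst stage, about a day later. Assuming that PGK is always bright therefore risks putting dim carriers among your controls, while assuming that it is always weak before the blastocyst stage misses an earlier chance to sort.

Each reporter brightens at the stage when normal embryos start strongly expressing its host gene, so one possible explanation is that the locus sets the timing. However, the fluorophores and cassettes also differ. PGK activity could rise identically at both loci, with one reporter simply becoming detectable sooner.

For these two knockout lines, a workable recipe is to sort Pou5f1 embryos from the compacted morula stage (embryonic day 2.75) and Sox2 embryos from the early blastocyst stage (day 3.75). Fluorescence does identify knockouts, but how often these earliest sorts miss carriers isn't established.

For a new line, or before relying on an early sort, run one pilot:

1. Cross a heterozygous male to noncarrier females, so that about half the embryos are carriers.
2. Choose your sorting stage. If you are free to choose, first try the stage when normal embryos strongly express the host gene.
3. Image embryos individually at fixed settings, then daily through the late blastocyst stage. Score each as bright or dark before genotyping it by PCR.
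4. If fluorescence matches genotype at the first stage, sort then. If it matches only later, sort later or genotype each embryo. If it never matches, use another marker.

In routine sorts, the expected bright fraction is the transmission probability multiplied by the fraction of carriers you can detect. With a heterozygous father, a consistent shortfall from half suggests that carriers remain in the dark pool, so genotype that pool. If carriers are complete knockouts, you can instead immunostain both pools for the target protein at a stage when controls express it.

Whether early dimness extends to other loci, other ubiquitous promoters such as CAG, safe-harbour sites, random transgenes or other species isn't established, so run the pilot there too. Check maternal transmission separately, because fluorescent protein deposited in the egg can label noncarriers.

Ordinary fluorescence sorting is appropriate for these two lines at the late blastocyst stage, when both are past their weak period. Otherwise, use dark embryos as controls only once you have shown that carriers are visible at that stage.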